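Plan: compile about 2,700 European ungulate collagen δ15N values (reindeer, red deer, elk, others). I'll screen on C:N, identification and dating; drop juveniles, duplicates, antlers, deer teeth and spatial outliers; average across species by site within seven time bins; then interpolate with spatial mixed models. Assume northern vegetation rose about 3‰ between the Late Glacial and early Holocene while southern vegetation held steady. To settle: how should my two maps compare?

Let's start with what collagen records, which is the δ15N of the diet plus a trophic step of roughly 3 to 4‰. That step largely cancels when we subtract one map from the other, so a vegetation rise should pass through about one for one. Dropping juveniles and deer teeth removes most of the nursing signal.

Now we have to consider that the animals change too. Reindeer dominate many northern Late Glacial sites, while red deer and elk take over in the Holocene. If species carry consistent offsets, that turnover could look like environmental change, and lichen-eating reindeer could plausibly read low. The bias is the offset multiplied by the change in species share, so a rough 1‰ offset with 60% replacement gives 0.6‰. To create or erase our whole signal, we would need about 3‰ with complete replacement. Differences among these herbivores living together are usually smaller and vary in direction from place to place. We can check the size by comparing species at shared sites and rerunning with red deer alone where coverage allows.

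We should also allow for interpolation. Late Glacial sites are sparse in the far north, partly because of ice, and the model will pull those areas towards better-sampled neighbours. That can soften the contrast at the edges, but it shouldn't hide a regional 3‰ shift where both periods have data.

So we should see the early Holocene map about 3‰ higher in the north, give or take roughly 1‰, and little changed in the south. If the Late Glacial north starts out lower, as we would expect on cold, young soils, the north–south gradient will flatten markedly. We should compare the maps on the same colour scale and mask areas unsampled in either period.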